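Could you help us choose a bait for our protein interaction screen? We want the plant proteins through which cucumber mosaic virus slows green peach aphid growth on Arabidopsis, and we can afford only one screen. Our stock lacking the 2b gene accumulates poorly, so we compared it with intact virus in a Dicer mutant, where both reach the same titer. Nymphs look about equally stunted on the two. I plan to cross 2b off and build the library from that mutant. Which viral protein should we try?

Hold off on the screen until you know why the nymphs are small in each treatment. Refusing food and being poisoned both limit growth, and the Dicer mutation can swap one for the other. Matching weights therefore neither clear 2b nor justify your library source.

Set up mock, intact and deletion treatments in wild-type and mutant plants, and confirm titers. Weigh at least 24 day-old nymphs per treatment before and after five days, calculating (ln final weight − ln initial weight)/days. Move them to healthy wild-type plants and measure again, against transferred mocks from the same genotype. Separately, record 12-hour electrical penetration graphs from about 15 adults per treatment.

Less phloem ingestion followed by recovery indicates deterrence. Undiminished ingestion without recovery indicates toxicity. Leave other patterns unclassified.

Your screen should pursue whatever intact virus does in wild-type plants. If the deletion stock reproduces that at restored titer, 2b is unnecessary as the trigger. A different effect of intact virus confined to the mutant would send you after the wrong partners. Choose the bait using plants expressing viral proteins singly and in pairs, including the overlapping 2a polymerase, since one protein can cancel another's effect.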